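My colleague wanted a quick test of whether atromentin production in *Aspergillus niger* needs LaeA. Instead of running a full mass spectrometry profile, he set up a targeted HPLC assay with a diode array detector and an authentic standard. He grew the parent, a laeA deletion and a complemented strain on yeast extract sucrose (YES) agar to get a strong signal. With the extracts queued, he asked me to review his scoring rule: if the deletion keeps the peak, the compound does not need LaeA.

The rule would mislead him on these plates. YES lets *A. niger* make atromentin without LaeA, as it does asperrubrol and JBIR86, so all three strains can give a peak whichever detector he uses. On Czapek yeast autolysate (CYA) agar, the parent still makes atromentin but needs LaeA to do so.

He should regrow the strains on CYA and look for a peak that vanishes with deletion and returns with complementation. The bypass is known from one lineage, so his existing extracts are worth running as a check, reported separately.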